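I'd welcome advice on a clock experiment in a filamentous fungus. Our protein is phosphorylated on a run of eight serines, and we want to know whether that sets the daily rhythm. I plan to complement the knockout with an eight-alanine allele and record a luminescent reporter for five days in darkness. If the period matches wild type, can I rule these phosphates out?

No, that result alone would be inconclusive. Changing a whole serine cluster can mask a defect that changing part of it exposes, an effect known in yeast Ltv1 though untested in your clock protein.

Build several partial alleles now, because different combinations can give different outcomes. I suggest replacing the first four, the central four and the last four serines. Record all three alongside the eight-alanine strain, wild type and the knockout. Judge the cluster from all six strains, and keep pursuing it if any partial allele shifts the period.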